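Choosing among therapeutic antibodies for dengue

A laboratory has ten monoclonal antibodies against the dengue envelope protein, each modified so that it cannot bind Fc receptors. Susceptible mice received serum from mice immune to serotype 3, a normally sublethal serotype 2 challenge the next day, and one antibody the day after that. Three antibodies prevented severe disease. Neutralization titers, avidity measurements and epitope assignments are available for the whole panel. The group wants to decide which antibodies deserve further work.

Survival in this model depends on the enhancing serum as well as the treatment. Candidates appear to work partly by outcompeting serum antibodies, and mice and people make different repertoires. Some of the seven failures may therefore protect against human serum.

Before discarding any, repeat the experiment with sera from at least two people recovered from primary infection with a serotype other than 2. Keep donors separate and pilot each dose. Include a nonbinding Fc-silenced control, which should fail, and protective-antibody and nonimmune-serum groups, which should survive. Eliminate on these results, keeping mouse serum as a harsher ranking test.

Neutralization and avidity compare poorly across epitopes. Instead, incubate virus with each serum at its peak enhancing dilution, add candidate, and then add K562 cells. At 48 hours, divide the percentage infected by that with serum alone. A ratio below about 0.5 at 1,000 ng/mL suggests protection against that serum.

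The evidence is thin, so check ratios against survival and never reject on the ratio alone. Human serum may simply be an easier test.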